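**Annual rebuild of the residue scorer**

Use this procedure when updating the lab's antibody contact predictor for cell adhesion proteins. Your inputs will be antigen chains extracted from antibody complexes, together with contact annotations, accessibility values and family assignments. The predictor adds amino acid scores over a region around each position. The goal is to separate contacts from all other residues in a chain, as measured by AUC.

1. **Keep every non-epitope residue in the background, including buried ones.** Restricting the table to the surface seems natural but lowers all-residue AUC. For propensities alone, the cost grows from very little at 1% relative accessibility to nearly a tenth at 10%. Loss of the surface-versus-core signal is the probable cause, with smaller counts possibly adding to it.
2. **Assign whole homology families to folds.** This prevents close relatives from inflating test performance.
3. **Calculate log(epitope frequency/background frequency) for each amino acid.** Use training folds only, so that test labels stay unseen.
4. **Sum within a 22 Å Cα radius, without sequence smoothing.** Reduce weights from 1 at the centre to 0.2 at the rim, so that closer residues count more.
5. **Subtract the side-chain half-sphere neighbour count, tuning radius and weight.** Penalising crowded positions adds roughly 0.01 AUC. It cannot fully compensate for skipping step 1.
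6. **Evaluate on complete held-out chains.** The advantage is established for that metric. Release the scorer with its unfiltered table.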